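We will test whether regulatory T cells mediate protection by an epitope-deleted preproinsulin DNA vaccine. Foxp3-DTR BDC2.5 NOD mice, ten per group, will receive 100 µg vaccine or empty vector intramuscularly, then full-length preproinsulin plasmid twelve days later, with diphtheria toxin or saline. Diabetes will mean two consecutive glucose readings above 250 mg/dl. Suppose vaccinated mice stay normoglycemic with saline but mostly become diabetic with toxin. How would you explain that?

Let's start with what the toxin does to these mice before we add any vaccine. In BDC2.5 NOD animals, most CD4 T cells carry one islet-reactive receptor. They infiltrate the islets early, yet the mice seldom become diabetic, largely because regulatory T cells hold that infiltrate in check. Removing those cells is expected to cause destructive insulitis and diabetes within days, without any preproinsulin challenge.

Is that large enough to account for our result? It would need to make most toxin-treated mice diabetic, and with efficient depletion in this strain, that is just what we expect. We would see it whether the vaccine worked through regulatory cells, worked another way or did nothing. The empty-vector group given toxin will probably become diabetic too, leaving little room to detect a difference.

We also cannot yet call the saline result protection. BDC2.5 cells recognize a hybrid insulin–chromogranin A peptide that the plasmid does not encode, so the challenge may cause little disease. Empty-vector mice given saline must become diabetic for vaccinated normoglycemia to mean anything.

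The likeliest explanation is therefore that depletion released the strain's existing autoimmunity, which does not show that regulatory cells mediate vaccine protection. We should add toxin-treated mice with neither vaccine nor challenge, expecting rapid diabetes. To test mediation, we can transfer equal numbers of regulatory cells from vaccinated or empty-vector donors into challenge-susceptible recipients, or use a Foxp3-DTR background in which depletion alone is shown not to cause diabetes.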